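The shaded face of a mouse ear is supposed to provide a baseline for tanning on the face given ultraviolet B. Yet its deep pigment declines, for reasons unknown, which inflates the apparent gain opposite. Any reference within reach of a treatment needs measuring in its own right.

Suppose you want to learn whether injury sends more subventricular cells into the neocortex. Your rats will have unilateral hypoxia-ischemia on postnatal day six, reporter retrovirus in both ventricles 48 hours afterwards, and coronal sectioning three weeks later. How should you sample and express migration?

The tempting measure is cortical cells over all labelled cells. Cortical arrivals then stand for the exposed face, and the total for the shaded one, so a falling total could pass for recruitment. With this schedule the total does fall on the injured side, probably because infectable, dividing progenitors are lost even as resistant stem cells expand.

1. Forecast yield from a pilot collected 48 hours after injection. Divide injured by contralateral labelled counts to get R.
2. Prepare about 1/R times as much injured tissue, and correct counts for the amount sampled.
3. Check the contralateral side against hypoxia-only shams.
4. Recount both totals at the endpoint, and report each cortical percentage with its count. Claim more labelled arrivals only if the count rises.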